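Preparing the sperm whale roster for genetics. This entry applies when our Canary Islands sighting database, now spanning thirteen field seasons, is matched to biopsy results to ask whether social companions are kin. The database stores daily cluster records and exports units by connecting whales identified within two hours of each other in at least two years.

1. Treat exported units as provisional, because accumulated links can conceal mergers or frequently separated matrilines.
2. Build yearly networks to expose change, weighting pairs by days clustered together divided by their average days identified.
3. Where modularity exceeds roughly 0.3, suggesting subdivision, tally the subsets' shared and separate days annually.
4. Preserve original units and log their merger when separation gives way to lasting, near-constant company, since lumping can dilute kinship. Otherwise, label modules within one unit.
5. Analyse both groupings, because no tested cutoff settles the choice.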